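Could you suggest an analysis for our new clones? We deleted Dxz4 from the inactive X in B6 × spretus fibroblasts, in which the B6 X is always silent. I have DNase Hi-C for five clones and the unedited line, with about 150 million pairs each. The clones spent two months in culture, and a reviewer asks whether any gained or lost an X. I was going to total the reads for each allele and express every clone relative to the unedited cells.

Base your answer on interchromosomal pairs alone. Pairs within a chromosome overrepresent the inactive X, and a deletion that refolds it can enlarge the excess. Your unedited cells would then correct only part of it, and a balanced clone could appear to carry an extra Xi in roughly a tenth of its cells.

Treat each library separately:

1. Remove duplicates and require mapping quality of at least 30 on both ends.
2. Discard all cis pairs and pairs linking the two Xs.
3. Tally B6 and spretus ends per chromosome, using only the variants each end covers.
4. Drop autosomes with outlying allelic ratios, even in the unedited line.
5. Divide B6/spretus on the X by the ratio of summed B6 to summed spretus counts on the remaining autosomes.

A value within the autosomal scatter around 1 supports balance. About 2 suggests an extra Xi, 0.5 an extra Xa, and 0 Xi loss.

Give the reviewer X-paint FISH too, because ratios miss a doubling of both Xs and sensitivity to rare abnormal cells is untested.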